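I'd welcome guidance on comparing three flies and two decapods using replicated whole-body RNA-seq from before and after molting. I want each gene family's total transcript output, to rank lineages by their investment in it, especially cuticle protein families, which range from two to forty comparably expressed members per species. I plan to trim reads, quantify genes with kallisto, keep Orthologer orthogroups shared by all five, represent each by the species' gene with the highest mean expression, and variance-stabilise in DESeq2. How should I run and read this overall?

A family's transcript output is the sum over its members, and its top gene approximates that only when one copy dominates. Your cuticle genes are comparably expressed, so the top gene captures roughly half the output of a two-member family but only about a fortieth for forty members. That is up to a roughly twentyfold distortion against expanded families, enough to reverse your lineage ranking. Variance stabilisation cannot restore the discarded copies.

Keep the trimming and kallisto steps, but sum TPM over all members of each orthogroup within each sample. Summing also absorbs most ambiguity in assigning reads among similar paralogues. Calculate TPM against each full transcriptome, and define cuticle families by domain annotation too, because requiring orthogroups in all five species drops lineage-specific members.

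Rank lineages by these untransformed totals at matched molt stages, showing replicate spread. For pre- versus post-molt tests within species, give DESeq2 family-summed counts through tximport, and reserve variance-stabilised values for clustering. Read the totals as each family's share of whole-body transcripts.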